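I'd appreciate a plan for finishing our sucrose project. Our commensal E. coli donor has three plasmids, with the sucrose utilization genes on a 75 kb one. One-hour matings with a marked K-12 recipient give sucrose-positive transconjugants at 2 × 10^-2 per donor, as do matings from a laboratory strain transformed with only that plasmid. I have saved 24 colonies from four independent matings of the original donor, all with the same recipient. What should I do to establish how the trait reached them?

The usual approach is to type colonies from one recipient, and its weakness appears when transfer is around 10^-7 per donor or lower. Selection can then recover rare fusions or transpositions, with different recipients revealing different products. That situation calls for several recipients and a second mating of each product from a common host.

Your plasmid, however, transfers at two per hundred donors, even from a strain with no other plasmid. Ordinary self-transfer accounts for that yield, so go ahead with your single recipient.

Restreak the 24 colonies and confirm the recipient's chromosomal marker to exclude surviving donors. Run PCR for a sucrose gene and all three replicons, since another plasmid may occasionally come along. Then digest plasmid DNA from one or two colonies per mating beside the original 75 kb plasmid.

Findings on recipient effects differ among laboratories, and these digests let you check whether there are any rearranged products to worry about. If the patterns match, report conjugation of the unchanged plasmid, giving the frequency, recipient and mating conditions.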